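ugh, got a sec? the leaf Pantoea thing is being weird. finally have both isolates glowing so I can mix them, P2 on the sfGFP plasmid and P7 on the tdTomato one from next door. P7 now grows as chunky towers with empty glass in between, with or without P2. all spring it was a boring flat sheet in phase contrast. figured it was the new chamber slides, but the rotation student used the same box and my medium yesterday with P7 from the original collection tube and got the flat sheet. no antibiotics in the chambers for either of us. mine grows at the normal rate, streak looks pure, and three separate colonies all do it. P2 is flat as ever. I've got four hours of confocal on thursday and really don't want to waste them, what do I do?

My bet is that P7 changed during labelling, since the student's run largely clears the slides and medium. Either the borrowed plasmid makes it sticky, or you transformed a clumping variant from your working stock. Both can leave growth normal. Ask next door for the full map today, looking for leftover cargo or transfer genes. If your three colonies came from one transformant, they could also just share a mutation.

Put P2's sfGFP plasmid into P7 from the collection tube now, and keep three independent transformants. Check that they still grow flat, since a construct that is harmless in one isolate can alter another. Meanwhile, set up chambers of collection P7, the stock you actually transformed, and red P7, and check them by phase contrast. If the unlabelled parent makes towers, replace that stock. If only red P7 does, remake it from the collection tube: towers in every independent transformant implicate the plasmid, while flat sheets suggest an unlucky clone. If it's the plasmid, move the red protein into the sfGFP backbone, or try green P7 with red P2. Either way, mix only strains that look like their unlabelled parents when grown alone.

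For Thursday, grow green P2 with unlabelled collection P7, plus each alone. Stain with about 5 µM SYTO 62 for 20 to 30 minutes and image sequentially at 488 and 633 or 640 nm. P2 is green, and P7 is whatever is only far red. Use the P2 well to check how many cells have lost GFP, since those would pass for P7.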